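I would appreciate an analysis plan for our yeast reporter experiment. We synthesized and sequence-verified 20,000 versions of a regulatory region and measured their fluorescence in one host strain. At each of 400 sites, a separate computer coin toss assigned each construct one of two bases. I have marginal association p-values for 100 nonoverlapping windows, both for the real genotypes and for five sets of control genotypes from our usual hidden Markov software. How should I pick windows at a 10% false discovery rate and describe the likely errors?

Your genotypes arose through independent random assignment, whereas natural genotypes are inherited in stretches that correlate neighboring variants. That difference settles the plan.

In population sequencing, a marginal test can borrow signal from a correlated causal variant. Hidden Markov controls, called knockoffs, can then let too many false windows through, plausibly because they reproduce the correlation too weakly. Your coin tosses leave no systematic correlation to reproduce. An inactive window has no advantage over its controls, so keep your usual software.

Calculate T = −log10(p) in the same way for each real window and its five knockoffs. The version with the highest T wins, and its margin is that T minus the median of the other five. For a cutoff t, count real winners, R, and knockoff winners, K, with margins of at least t. Choose the smallest t for which (1 + K)/(5 × max(1, R)) ≤ 0.10, and keep those real winners.

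You can describe roughly a tenth of them as likely false, remembering that the target concerns an average over experiments.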